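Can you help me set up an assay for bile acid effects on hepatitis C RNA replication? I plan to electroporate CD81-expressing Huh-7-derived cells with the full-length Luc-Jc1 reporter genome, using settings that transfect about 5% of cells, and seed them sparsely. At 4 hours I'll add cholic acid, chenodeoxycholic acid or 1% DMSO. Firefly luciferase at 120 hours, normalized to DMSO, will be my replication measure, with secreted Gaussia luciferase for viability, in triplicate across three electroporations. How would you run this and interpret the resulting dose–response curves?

Luc-Jc1 produces infectious particles, and these cells carry CD81. With about 95% initially untransfected, 120 hours allows several rounds of infection at roughly one to two days each. Sparse seeding limits contact spread but not spread through medium. Just one secondary infection per transfected cell could roughly double the signal, so spread may dominate. Bile acids also affect lipoprotein secretion and membranes, potentially changing particle release, stability and entry. DMSO normalization cannot cancel that.

As detergents, bile acids can also injure cells, especially chenodeoxycholic acid at a few hundred micromolar. Accumulated Gaussia can hide late toxicity and depends on secretion. DMSO itself slows Huh-7 growth, and serum albumin binds bile acids, so both need matching throughout.

As planned, the curves would measure replication and spread together, and neither their direction nor their potency could be assigned to RNA replication. Use a subgenomic luciferase replicon or an envelope-deleted reporter, or block secondary infection with anti-CD81. Read at 4 hours for input translation, then at 24, 48 and 72 hours, with a polymerase-dead control. Test roughly 10–400 μM at constant DMSO, checking viability by ATP or cell counts. Changes at nontoxic doses without spread support an effect on replication.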